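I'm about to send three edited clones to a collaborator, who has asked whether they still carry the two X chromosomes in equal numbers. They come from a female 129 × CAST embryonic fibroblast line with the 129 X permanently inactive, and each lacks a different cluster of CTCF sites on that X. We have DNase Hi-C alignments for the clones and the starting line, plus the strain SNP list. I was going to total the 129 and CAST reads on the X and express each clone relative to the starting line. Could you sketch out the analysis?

Make one important change: count only trans pairs, whose ends lie on different chromosomes. Cis pairs, with both ends on one chromosome, overrepresent the inactive X (Xi) relative to the active X (Xa). In a clone with altered folding, the total can run roughly a fifth too high, which looks just like an extra Xi in a fifth of the cells. Your deletions may make this bias larger than it is in the starting line, so dividing by that line could still leave a false gain.

Process each of the four libraries independently.

1. Remove duplicates and require mapping quality of at least 30 at both ends.
2. Keep the trans pairs, discarding any that link the 129 X to the CAST X.
3. Call each end 129 or CAST from the SNPs it covers, and tally by chromosome. A mate on another chromosome tells you nothing about its allele.
4. Plot 129/CAST for each autosome and drop clear outliers from the baseline. Do this for the starting line too, since it may already be aneuploid.
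5. Compute Xi/Xa = (129 X ends/CAST X ends) / (summed 129 ends/summed CAST ends on retained autosomes). This removes general mapping bias between the strains.
6. Divide each autosome's ratio by the same baseline, and see whether the X falls outside their scatter. Balance gives about 1, an extra Xi 2, an extra Xa 0.5 and Xi loss 0. Mixed cultures fall in between.
7. Rerun with all pairs, cis pairs, and cis pairs spanning at least 20 kb. An excess that vanishes in trans points to a contact artifact.

This approach has been checked in only a few related lines. Compaction or nuclear position might affect trans counts, and sensitivity to rare abnormal cells is unknown, so compare with allelic ratios from genomic DNA or ChIP input if you can. Your collaborator will need a karyotype or X-paint FISH to tell 1:1 from 2:2, and Xist RNA FISH to confirm inactivation.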